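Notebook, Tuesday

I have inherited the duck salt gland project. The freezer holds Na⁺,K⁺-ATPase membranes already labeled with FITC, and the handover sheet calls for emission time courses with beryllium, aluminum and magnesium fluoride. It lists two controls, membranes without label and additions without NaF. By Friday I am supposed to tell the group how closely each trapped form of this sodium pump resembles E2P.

What besides conformation could move this signal? Aluminum fluoride worries me. On the gastric pump it quenches FITC heavily, apparently nonspecifically, enough to bury real changes of under a tenth. Both listed controls would look clean, since neither exposes dye to the complex. I'll leave aluminum out and propose structural work for that state.

I also need real E2P as a yardstick. I'll start with 5 mM MgCl₂ and 5 mM phosphate in buffer lacking sodium and potassium. Separate cuvettes get 1 mM BeSO₄ with 4 mM NaF, or 5 mM MgCl₂ with 10 mM NaF, remembering that the added sodium may affect this pump. After dilution and drift corrections, I'll compare the sign and size of 100 × (plateau − baseline)/baseline.

I can't assume gastric behavior carries over to duck enzyme. I'll therefore try every complete mixture on free dye and denatured labeled membranes, watching pH. Aluminum returns only if both stay unchanged at a concentration that fully inhibits p-nitrophenyl phosphate hydrolysis. Subtraction won't rescue it, because bound and free dye may quench differently.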